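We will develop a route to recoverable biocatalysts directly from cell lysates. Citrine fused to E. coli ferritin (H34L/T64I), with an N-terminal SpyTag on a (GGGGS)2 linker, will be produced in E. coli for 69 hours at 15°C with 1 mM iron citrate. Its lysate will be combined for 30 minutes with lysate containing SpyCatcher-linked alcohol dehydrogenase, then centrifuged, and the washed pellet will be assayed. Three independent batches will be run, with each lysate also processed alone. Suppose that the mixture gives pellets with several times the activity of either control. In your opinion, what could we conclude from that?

Ferritin assembles into 24-subunit cages, and weak contacts between the citrine domains displayed on them can join those cages into aggregates large enough to sediment. SpyTag on the aggregates then forms a covalent bond with SpyCatcher, allowing the carrier to collect the enzyme directly from a crude lysate. Thirty minutes is a reasonable time for that reaction at typical overexpression levels.

The scheme needs the tagged carrier to keep assembling. SpyTag is only about 13 residues long and sits on a flexible linker, away from the ferritin interfaces, so disruption is unlikely. More decisively, a carrier that stayed soluble and could not bring down the enzyme would leave the mixed pellet about as active as the controls. The proposed result would itself show that sedimentable material forms.

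The controls address the two obvious alternative sources of activity. Carrier lysate alone measures host dehydrogenase activity trapped in the aggregates, and enzyme lysate alone measures enzyme that sediments unaided. With matched inputs, a signal several times either control also exceeds their sum, and its persistence through washing argues against carried-over supernatant.

If this holds across the three batches, you could conclude that the SpyTag-citrine-ferritin carrier captures active alcohol dehydrogenase from crude lysate into a form recoverable by centrifugation, as expected from SpyTag-SpyCatcher coupling. That would be a sound proof of concept for the route. Report the pellet activity as a percentage of input, together with both controls.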